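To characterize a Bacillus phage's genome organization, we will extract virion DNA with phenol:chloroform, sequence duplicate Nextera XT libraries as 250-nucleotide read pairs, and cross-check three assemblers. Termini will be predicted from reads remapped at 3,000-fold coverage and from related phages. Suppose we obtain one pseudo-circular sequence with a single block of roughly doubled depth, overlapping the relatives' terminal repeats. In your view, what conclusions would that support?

Let's follow the DNA out of the capsid. At the phenol step, molecules carrying a covalently bound terminal protein, as in phi29-like phages, could be lost to the interface. But those phages have short inverted repeats, which would give us neither a circular assembly nor a doubled block, so that loss doesn't fit our result.

Next comes tagmentation. A fragment needs an adapter inserted on each side to amplify, so the outermost bases of a linear molecule get left behind. Transposase preference and PCR also make depth uneven, and duplicate libraries share those biases. Could they invent our block? They would have to produce one sustained, roughly twofold plateau exactly where the relatives have their repeats, which is very unlikely. End loss should erode tens to perhaps a couple of hundred bases, as a rough estimate. That blurs the edges and removes the sharp read-start peaks, but leaves a substantial repeat visible.

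Then we assemble and remap. Two identical terminal copies collapse into one, the contig closes on itself, and reads from both copies pile onto the same stretch. Headful packaging can also give a circular assembly with locally raised depth, but we'd generally expect a smaller or tapering excess, and it wouldn't explain the match to the relatives. An internal duplication should leave extra junctions in the reads or assembly graph.

So we can reasonably conclude that the virion carries a linear, double-stranded genome with direct terminal repeats, corresponding approximately to the doubled block, and probably packages it as its relatives do. The circle is a product of assembly. We should present the sequence with the repeat at both ends, making the packaged length the unique circular length plus one repeat. The exact terminal nucleotides remain predictions, and if we need them, we can run outward Sanger reads off the ends of the virion DNA.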